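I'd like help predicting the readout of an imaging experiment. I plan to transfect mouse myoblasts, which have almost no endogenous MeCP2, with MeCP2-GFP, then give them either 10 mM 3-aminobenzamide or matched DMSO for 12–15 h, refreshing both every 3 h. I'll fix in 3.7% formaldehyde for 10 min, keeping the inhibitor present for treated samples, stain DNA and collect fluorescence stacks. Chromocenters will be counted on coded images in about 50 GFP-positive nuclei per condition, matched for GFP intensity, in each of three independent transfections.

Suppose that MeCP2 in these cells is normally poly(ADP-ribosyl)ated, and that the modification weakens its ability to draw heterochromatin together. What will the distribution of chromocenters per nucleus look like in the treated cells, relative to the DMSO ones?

3-Aminobenzamide inhibits poly(ADP-ribose) synthesis, while existing polymer continues to be removed rapidly. After 12–15 h of replenished inhibitor, MeCP2 should therefore carry much less of it. On your premise, that strengthens its ability to draw heterochromatin together, and merging chromocenters lowers their number.

At 10 mM, the drug also affects other PARP substrates and can slow growth, so I would consider whether it moves the counts by itself. To overturn the prediction, it would have to split chromocenters enough to cancel the MeCP2 effect. There is little reason to expect that: poly(ADP-ribose) generally loosens chromatin, so its loss should, if anything, favor compaction. GFP-negative cells on the same coverslips would show any drug-only contribution when you come to attribute the shift.

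Expect the treated distribution to shift toward fewer chromocenters per nucleus, with a lower median and more nuclei containing a few large clusters. It will probably overlap substantially with the DMSO distribution, because counts vary widely between cells, but at matched GFP intensity its cumulative curve should lie to the left.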